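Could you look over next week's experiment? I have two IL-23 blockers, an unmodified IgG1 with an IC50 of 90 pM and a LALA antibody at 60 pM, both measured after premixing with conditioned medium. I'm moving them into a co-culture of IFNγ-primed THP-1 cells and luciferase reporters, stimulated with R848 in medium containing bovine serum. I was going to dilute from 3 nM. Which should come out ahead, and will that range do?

Your co-culture signal will come from IL-23 released for hours right beside the reporters, whereas your existing values describe antibody that bound its target in advance. The new task appears about ten times harder. Unmodified IgG1 makes up that ground by attaching to CD64 on the producers, but LALA cannot.

So expect the ranking to reverse, with the IgG1 still near 90 pM and LALA around 600 pM, plausibly 300-1,200 pM. Starting at 3 nM would probably miss LALA's full-inhibition plateau.

1. Make twelve threefold dilutions from 120 nM.
2. Confirm CD64 after overnight priming with 10 ng/mL IFNγ.
3. Combine 250,000 THP-1 cells with 20,000 reporters per well, adding antibody and 8 µg/mL R848 together.
4. Read when antibody-free wells peak, at roughly 16 hours.
5. Fit four-parameter curves, average log IC50s over repeats, and report both baseline shifts and the between-antibody ratio.

The evidence behind these estimates is limited, and your antibodies may differ beyond the Fc. Before attributing a gap to anchoring, swap their Fc regions and try blocking CD64.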